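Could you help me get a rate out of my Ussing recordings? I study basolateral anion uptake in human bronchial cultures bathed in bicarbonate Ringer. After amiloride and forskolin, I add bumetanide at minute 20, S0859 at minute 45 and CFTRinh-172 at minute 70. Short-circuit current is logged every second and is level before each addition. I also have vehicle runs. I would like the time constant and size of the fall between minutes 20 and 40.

Most people would fit a single exponential to that fall, and here that is the right choice.

Extra care is needed when the fitted interval follows S0859. In human bronchial cultures, that drug causes a small, passing rise that persists under CFTR block and is inhibited by CaCCinh-A01, tentatively implicating calcium-activated chloride channels. One then skips the rise, suppresses it with a blocker dose shown to work while sparing CFTR, or subtracts a CFTR-blocked trace. Subtraction requires that trace to return to baseline, since S0859 lowers current without CFTR in some preparations.

Your interval closes five minutes before S0859 enters the bath. You are fitting the bumetanide response, so proceed as usual.

1. Set time zero at minute 20, and average the preceding stable minute to get the starting current, I₀.

2. Inspect the vehicle runs for drift and pipetting disturbances. Drop only the points recorded during addition and mixing.

3. Fit I(t) = I∞ + A·exp(−t/τ) through minute 40 for each insert. Here I∞ is the bumetanide plateau, A is the decaying amplitude and τ is the time constant.

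4. Check that the residuals show no systematic curve, that I∞ matches the observed plateau, and that starting slightly later leaves τ about the same.

5. Take the current after CFTRinh-172 as zero CFTR current, Iz. Calculate percentage inhibition as 100 × (I₀ − I∞)/(I₀ − Iz).

6. Summarize the inserts by donor, and describe τ as apparent, because it includes the time bumetanide takes to reach the cells.

The recordings you already have are sufficient for this analysis.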